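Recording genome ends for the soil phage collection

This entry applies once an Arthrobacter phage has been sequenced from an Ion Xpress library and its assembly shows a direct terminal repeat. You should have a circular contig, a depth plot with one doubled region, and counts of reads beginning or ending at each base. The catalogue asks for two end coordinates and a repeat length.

Read edges mark the ends of library fragments, which can stop short of the genome's ends.

1. Enter peaks as approximate and repeat length as a likely minimum. Missing terminal DNA shifts peaks and coverage together, reproducibly, sometimes by about 75 bp.
2. Sanger-sequence virion DNA outward from primers 150–250 bp inside both repeat boundaries, because one can be exact while the other is wrong.
3. Record the base before the untemplated A where signal halves, since one copy ends there.
4. Recalculate the length from these traces alone, because the 75 bp figure has limited support.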